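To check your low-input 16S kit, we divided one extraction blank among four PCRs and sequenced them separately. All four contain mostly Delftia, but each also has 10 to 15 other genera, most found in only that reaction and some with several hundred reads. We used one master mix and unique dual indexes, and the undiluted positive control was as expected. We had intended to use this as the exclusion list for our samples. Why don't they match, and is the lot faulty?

This pattern is expected when a blank contains only a few bacterial DNA molecules, and it does not by itself suggest a faulty lot. Delftia, a common reagent contaminant, is plentiful enough to reach every PCR. The other genera are probably present at around one copy or less per aliquot, so each reaction receives a different handful. With little competing template, a single molecule can yield hundreds of reads.

Stray molecules in the master mix or introduced during setup would behave similarly. Transfer from neighbouring wells is also worth checking if any of these genera are abundant elsewhere on the plate. Your unique dual indexes make index hopping unlikely, while the undiluted positive control has too much DNA to reveal this background.

We would not use these results as an exclusion list. Your samples will receive sporadic contaminants that these four PCRs missed, and removing whole genera can discard real members. Instead, use the Delftia variant as a yardstick within each sample, since sporadic contaminants rarely exceed it:

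- Accept taxa more abundant than Delftia.
- Report those at 20 to 100% of its abundance as likely, provided they are absent from all blanks.
- Omit those below 20%, which may be real but cannot be distinguished from background.

The 20% is a starting value. Scale each taxon to Delftia in your four replicates, set the cutoff where sporadic taxa become numerous, and recheck with each lot.

Include at least three independent extraction blanks per batch, plus no-template PCR controls. The prevalence method in decontam helps with recurring contaminants but misses sporadic ones. For weak samples where Delftia is absent or could be a real member, run duplicate PCRs and trust only taxa that appear in both and that the controls do not explain.

The quickest check on the lot is 16S qPCR on the blank, a no-template control and several typical samples. A blank well above the no-template control points to extraction, whereas similar values point to the PCR reagents or setup. Samples a hundredfold above the blank should be little affected apart from rare taxa, while those within tenfold need caution and ideally more starting material. A tenfold dilution series of your positive control will test your cutoff and show where contaminants begin to take over.

If independent blanks consistently approach your samples in copy number, or clearly exceed those from another lot, send us the lot number, qPCR values and read tables so we can investigate.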